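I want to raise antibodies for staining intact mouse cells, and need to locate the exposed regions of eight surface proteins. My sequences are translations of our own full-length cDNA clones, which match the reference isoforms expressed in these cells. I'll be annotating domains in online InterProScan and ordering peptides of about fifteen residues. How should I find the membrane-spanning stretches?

Reply: Choosing the wrong isoform would be most people's concern, but yours are the ones the cells express. Their agreement with the reference has another consequence, though. Software that recognises an input by its content may hand back a filed result, gaps included, regardless of who supplied it.

Your translations very likely equal UniProt entries, even though the clones are your own. If their domain reports lacked helices, you might take a buried or cytoplasmic stretch for an exposed one and raise an antibody that cannot reach it.

Online InterProScan could leave out helices for just such matches around 2013, and altering a single residue restored them. The filed results probably omitted licensed predictors. Whichever version you use, don't read an unmarked stretch as lying outside the membrane. Put all eight unaltered sequences directly through TMHMM and SignalP, exclude signal peptides and helices, and choose peptides from the regions predicted to face outward.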